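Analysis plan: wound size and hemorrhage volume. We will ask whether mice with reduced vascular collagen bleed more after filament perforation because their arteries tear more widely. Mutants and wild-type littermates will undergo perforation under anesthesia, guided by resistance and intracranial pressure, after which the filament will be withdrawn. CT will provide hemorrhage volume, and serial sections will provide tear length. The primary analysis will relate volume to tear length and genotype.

The customary approach is to section the carotid bifurcation, but this misses tears in the proximal intracranial internal carotid or proximal anterior cerebral artery. Proximal carotid injury occurs in live mice, with no established frequency. Scoring an intact bifurcation as zero would pair real bleeding with a false tear length, while dropping those animals could bias the genotype comparison.

We will therefore regard every puncture site as unknown. We will collect the intracranial carotid from the carotid canal onward, including a middle cerebral stump and the proximal anterior cerebral artery, and section from the proximal end. Where no complete breach is found, we will examine the stump in the skull base. Because the reliability of recovering intact tears this way is unknown, we will report recovery for each genotype.

Beforehand, we will map exits in 6–10 freshly euthanized mice with the filament left in place, matching the study's strain, operator, filament and head position. The whole segment will be retained whatever that shows.

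All animals will contribute CT volumes. Unlocated tears will be coded as missing, and only fully visualized tears will enter the length analysis, with their sites recorded.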